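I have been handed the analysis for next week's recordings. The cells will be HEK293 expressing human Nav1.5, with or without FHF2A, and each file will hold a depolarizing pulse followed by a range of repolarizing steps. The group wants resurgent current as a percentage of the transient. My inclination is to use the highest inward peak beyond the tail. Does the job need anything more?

I would need more if this were Nav1.9, whose slow, lasting current in HEK293 cells appears even without FHFs and can be mistaken for resurgence. That would call for separate early and late readings. These files will be Nav1.5, though. Its small peak at around 10 ms dies away and is absent without FHF2A, so it is the right thing to measure. I will correct for linear leak, take the largest inward current beyond the tail, divide by the cell's transient peak and multiply by 100.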